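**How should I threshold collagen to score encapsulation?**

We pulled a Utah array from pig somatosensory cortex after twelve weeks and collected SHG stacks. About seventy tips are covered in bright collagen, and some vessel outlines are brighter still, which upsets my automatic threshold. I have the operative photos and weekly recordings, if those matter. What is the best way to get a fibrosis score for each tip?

**Best answer:** Most people would mask the vessels and threshold the rest, but the remaining collagen may be normal pia dragged off at explant. Trace those vessels instead, mirror them, and overlay them at the array's position on your pre-insertion photo. Matching paths indicate pia, so leave that tissue out of the score, without assuming scar is absent. Support for this test is thin, so verify that rotated or shifted overlays match less well. Then check those channels. Large spikes, including in late sessions, support penetration followed by displacement at removal. Poor signals settle nothing.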